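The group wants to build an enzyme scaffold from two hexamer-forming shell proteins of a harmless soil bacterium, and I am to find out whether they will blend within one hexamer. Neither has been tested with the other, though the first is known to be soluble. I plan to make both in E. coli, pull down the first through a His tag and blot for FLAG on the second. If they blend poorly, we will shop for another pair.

Dropping this pair over one faint band would be premature, since I might only be seeing a poor choice of tag positions. That happens with Synechocystis CcmK3 and CcmK4, where same-end tags weaken the signal and N-terminal His on CcmK4 with C-terminal FLAG on CcmK3 gives an intense band. Opposite ends are no universal recipe, though, so I will begin with our C-terminal vector and hold off on enzyme fusions.

I need a benchmark, which will be the soluble protein co-expressed in His-tagged and FLAG-tagged forms. Beside it I will run my pair's lysate, soluble fraction and eluate, both stained and blotted. I also need cells that express each protein separately, combined before lysis, to reveal any association that arises in the extract.

The bait lane determines my next move. If the bait is sparse or broken up, I will try His at its other end. If it looks healthy and the partner is faint, I will try relocating FLAG before giving up. If I get intact bait and a clear partner band only after co-expression, that design becomes our scaffold parent.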